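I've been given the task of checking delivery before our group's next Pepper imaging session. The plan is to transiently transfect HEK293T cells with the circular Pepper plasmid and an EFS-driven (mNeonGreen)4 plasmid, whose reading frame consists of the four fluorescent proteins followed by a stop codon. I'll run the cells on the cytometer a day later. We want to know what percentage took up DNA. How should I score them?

Most people would gate against untransfected cells and count the green ones. EFS causes trouble when a tDeg-tagged reporter is supposed to stay dark until Pepper binds, because in transiently transfected HEK293T cells it glows without the RNA. My protein has no degron, though. It is meant to fluoresce wherever it is expressed, and I am measuring DNA delivery, so strong expression suits me. I'll keep EFS, gate on single cells, set the FITC threshold from the untransfected sample, and report the percentage above it.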